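To form disulfide bonds, the sulfur links that brace many proteins, a biochemist commonly adds peroxide. It works at the protein's surface, but deeply buried sites may hardly react, probably because the surrounding structure shields them. With copper as a catalyst, those same sites prove capable of bonding.

Contact insecticide tests can mislead similarly. An oily compound dropped onto a citrus psyllid may leave the insect unharmed, yet kill at a much lower dose when a little detergent is included, probably through better uptake across its waxy coat. Both targets are susceptible, and both look inert when delivery fails.

**Worked case**

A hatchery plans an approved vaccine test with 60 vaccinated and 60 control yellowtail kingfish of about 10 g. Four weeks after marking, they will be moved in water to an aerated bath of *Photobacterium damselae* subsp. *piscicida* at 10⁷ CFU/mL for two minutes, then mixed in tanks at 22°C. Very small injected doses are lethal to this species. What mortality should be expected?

The evidence of potency comes from placing the agent inside, while the plan applies it outside. Whenever a protective layer intervenes, such evidence can greatly overpredict the response. Here, undamaged skin and mucus probably do what the protein fold and insect wax appear to do. Both groups should mostly survive, and an effective vaccine might be discarded for making no clear difference.

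Expect low, erratic control mortality, even at 10⁷ CFU/mL, with little prospect of improvement from titration. Nor will spread within tanks make up the shortfall: uninjured fish rarely catch the infection, which is why marked groups can be mixed.

A small wound makes mortality dose-dependent, although this rests on little evidence and leaves skin protection untested. With wounding approved, pilot 10⁴–10⁷ CFU/mL in cut fish and select for 60–80% mortality, provisionally at 10⁶–10⁷. On challenge day, have a blinded operator anesthetize each fish, make one 1–2 mm tail cut and immerse it promptly for two minutes.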